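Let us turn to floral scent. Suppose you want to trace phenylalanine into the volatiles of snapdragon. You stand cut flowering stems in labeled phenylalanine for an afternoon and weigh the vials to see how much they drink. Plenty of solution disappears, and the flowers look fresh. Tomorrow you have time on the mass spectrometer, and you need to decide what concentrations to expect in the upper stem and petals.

Map the label along one stem before you commit the rest. Cut consecutive 2 cm lengths, rinse them, and measure labeled and unlabeled phenylalanine in each. Assay petals and leaves separately, because stem values may not predict them.

Why bother, when you know how much went in? Because the solution first passes through tissue that makes lignin from phenylalanine. That tissue seems to take a large share, and to work faster when offered more. Volume times concentration gives you an upper limit. Subtract a normal consumption rate, call the remainder free phenylalanine in the upper stem, and you could be two orders of magnitude too high.

For your first standards, divide the basal reading by twenty and bracket widely. If the base reads 100 nmol/g, center on 5 and cover about 0.3–150, then adjust to your extracts.

Remember that this factor is borrowed from Arabidopsis under a narrow set of conditions, and the mechanism is inferred. Your map tells you whether it holds for snapdragon.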